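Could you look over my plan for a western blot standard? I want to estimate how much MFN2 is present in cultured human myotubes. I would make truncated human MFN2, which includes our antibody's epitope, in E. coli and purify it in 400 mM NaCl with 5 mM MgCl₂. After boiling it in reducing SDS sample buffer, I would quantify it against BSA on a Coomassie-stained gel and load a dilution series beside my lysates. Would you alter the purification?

Your protein will carry bacterial nucleotide and be mostly dimeric. That matters for binding or assembly assays requiring empty monomer, for which you would purify in 1 M NaCl, dialyze in 800 mM NaCl and save magnesium for gel filtration. You, however, are boiling the standard in SDS, which frees the nucleotide and separates the dimers. Both the stained gel and the blot will measure denatured chains, regardless of their earlier state. Keep your present buffers, quantify the MFN2 band, and load dilutions that bracket the myotube signal.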